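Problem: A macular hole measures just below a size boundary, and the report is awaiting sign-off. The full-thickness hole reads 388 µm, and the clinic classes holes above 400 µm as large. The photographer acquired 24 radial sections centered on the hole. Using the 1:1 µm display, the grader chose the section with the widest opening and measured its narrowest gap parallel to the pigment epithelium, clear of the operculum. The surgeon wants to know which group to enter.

Action: Enter the hole as medium, at 388 µm, and state that it was measured on radial scans.

A reading just under a boundary is often too low when it comes from horizontal scans alone. Holes are frequently oval, with the long axis pointing in some other direction, so horizontal sections cut across a shorter width. With a standard raster, this can justify listing the next group as more probable.

Here the sections were radial and centered on the hole, and the grader selected the widest one. The long axis has already been sampled, and the narrowest gap in that section is the minimum linear diameter. Adding an allowance for scan direction would inflate a properly obtained value and move the hole into the large group without cause.

Ordinary reading variation still applies. An experienced grader's repeat readings can differ by up to about 25 µm, so give the number alongside the group to let the surgeon see how near the boundary it lies. No further scan is needed, and the report can be signed.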